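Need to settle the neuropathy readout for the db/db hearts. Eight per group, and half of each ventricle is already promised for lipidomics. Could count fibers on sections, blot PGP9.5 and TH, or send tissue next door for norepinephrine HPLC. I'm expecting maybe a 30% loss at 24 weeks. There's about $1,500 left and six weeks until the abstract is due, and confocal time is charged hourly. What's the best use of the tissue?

I'd count fibers, since that measures nerve loss directly. Blots struggle to resolve 30%, and norepinephrine also reflects altered turnover. Skip the PGP9.5 blot in particular, because cardiomyocytes probably supply most of that protein in mouse ventricle.

Fix a matched midventricular slice in 4% PFA for four to six hours, cryoprotect and cut at 20 µm. Stain for TH in far-red, with PGP9.5 on neighboring sections to distinguish fiber loss from TH downregulation, counting only fiber-shaped profiles outside myocytes. Use widefield at 20x, saving confocal for figures. Analyze five fields on each of three sections blind, averaging per mouse. Add WGA to outline myocytes and measure their size, because hypertrophy dilutes fiber density.

Eight per group gives about 80% power if between-animal variation is 20%. Pilot the staining this week, and snap-freeze 20 to 30 mg before fixing so that HPLC remains your fallback or supporting result.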